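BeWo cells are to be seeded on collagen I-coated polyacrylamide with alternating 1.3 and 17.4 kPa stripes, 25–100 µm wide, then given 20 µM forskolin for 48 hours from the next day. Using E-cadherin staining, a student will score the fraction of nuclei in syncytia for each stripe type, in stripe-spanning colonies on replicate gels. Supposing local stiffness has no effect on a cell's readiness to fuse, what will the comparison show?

The first thing I'd consider is that cells may settle on or migrate towards the stiff stripes. That changes the number of nuclei there, but your student divides by each stripe type's own total, so numbers alone cancel out. To bias the fraction, the imbalance would have to change the opportunity to fuse, for example by leaving cells isolated on soft stripes. Within continuous, stripe-spanning colonies, cells on both surfaces are surrounded by neighbours, so moderate crowding should matter little. It would take soft stripes occupied mostly by thin bridges or colony edges to change that, and the images would make it obvious.

The stripes are also only about one to several cells wide, so syncytia will cross boundaries and nuclei can shift after fusion. This mainly blurs a real difference. Creating one would require fused nuclei to favour one stripe much more strongly than unfused nuclei do, which I have no good reason to expect.

Under your assumption, the fraction of nuclei in syncytia should be about the same on 1.3 and 17.4 kPa stripes, even if the stiff ones hold more cells. Have the student assign each nucleus by its own position and compare the two fractions within each gel.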